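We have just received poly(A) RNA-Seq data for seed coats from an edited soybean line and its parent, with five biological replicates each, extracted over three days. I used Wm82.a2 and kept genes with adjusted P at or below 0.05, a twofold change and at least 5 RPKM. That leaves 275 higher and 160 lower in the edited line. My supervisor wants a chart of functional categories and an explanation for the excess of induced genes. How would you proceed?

Dozens of Wm82.a2 gene models are actually segments of ribosomal DNA, and they collect whatever rRNA reads survive library preparation. If your edited samples contain more rRNA, these models can all appear induced. Your cutoffs will not catch them, and fractional assignment of multimapping reads is unlikely to help because the difference in rRNA remains.

1. Identify them by sequence before anything else. Compare all transcripts with nuclear, plastid and mitochondrial rRNAs, starting at about 90% identity over 100 bases, and examine borderline hits. Alternatively, intersect gene coordinates with barrnap predictions. Protein annotations may be empty or wrong.

2. For each library, calculate f = rRNA-matching reads / total reads, counting every read once. Plot f by genotype and extraction day. After normalization to mRNA, the flagged models should shift together by roughly the ratio of f/(1−f) between genotypes.

3. Remove those models, keep one entry per locus, and normalize and test again. Use RPKM = 10^9 × count / (length in bases × mapped non-rRNA reads), applying your 5 RPKM cutoff to the mean of the higher group.

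4. Give ribosomal protein genes their own category. Their transcripts are real mRNAs and need not follow the rDNA models.

5. Tabulate higher and lower genes with and without rDNA. Such models can account for a quarter to a third of one direction, which could explain much of your excess. Draw the chart from the cleaned list.

6. Plot the remaining hits against f within each genotype. Any that track it may be overlooked rDNA or effects of library preparation.

These precautions rest on narrow evidence and have not been benchmarked. If f is low and balanced, your list should barely change. If it differs, extraction is a possible cause, but so is biology, and claiming a real rRNA change would require an independent assay on unselected RNA.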